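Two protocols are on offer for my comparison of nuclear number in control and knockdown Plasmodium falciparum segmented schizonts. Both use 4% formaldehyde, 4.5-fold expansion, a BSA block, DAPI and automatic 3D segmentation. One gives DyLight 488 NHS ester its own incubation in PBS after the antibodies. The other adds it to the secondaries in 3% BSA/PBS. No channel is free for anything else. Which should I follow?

The first looks more careful, since it keeps a reactive dye away from competing protein. But that treats the two as stronger and weaker versions of one stain, when they put it in different solutions. A nonselective label can highlight different parts of a specimen depending on its diluent, so I should ask which picture my analysis needs.

Mine needs the divisions between nuclei. In PBS this dye favours rhoptries, centriolar plaques and other protein-dense structures, even after a BSA block. Without good rims, I risk fusing neighbours and counting too few. If one line packs its nuclei more tightly, I could even report a difference in number that is really a difference in crowding.

With BSA in the dye solution, the red cell membrane, parasite plasma membrane and nuclear envelope are outlined. I couldn't have deduced that, and it has no known explanation, but it makes the second protocol the right one.

Both lines will get 10 µg/mL dye in 3% BSA/PBS for 2.5 hours, once a split gel has confirmed the rims in my hands. I'll take stacks at 0.25 µm, subtract the NHS channel from DAPI to sharpen the gaps, and build surfaces with an automatic threshold. Then I'll inspect both lines for merges, splits and eroded interiors before counting.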